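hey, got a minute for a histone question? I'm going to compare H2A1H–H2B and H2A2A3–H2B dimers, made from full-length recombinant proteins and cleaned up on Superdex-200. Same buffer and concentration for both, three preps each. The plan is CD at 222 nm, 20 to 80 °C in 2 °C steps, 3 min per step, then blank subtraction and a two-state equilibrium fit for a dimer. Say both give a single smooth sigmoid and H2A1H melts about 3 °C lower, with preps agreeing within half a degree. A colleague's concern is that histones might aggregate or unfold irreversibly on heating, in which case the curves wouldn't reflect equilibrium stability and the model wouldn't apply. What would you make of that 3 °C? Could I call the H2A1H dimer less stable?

Let's draw the model first: one folded dimer goes to two unfolded chains. The midpoint depends on concentration, which we have matched, and gel filtration means we start with assembled dimers. The 3 °C gap is about six times the spread between preps, so the question is what it measures.

Now we add your colleague's arrow, from unfolded chains to aggregate. If that step were fast near the midpoint, it would pull unfolding forward, and a difference in aggregation could look like a difference in stability. To explain our result, it would have to shift one closely related variant by 3 °C more than the other, reproducibly. But H2A and H2B are small, highly positively charged chains that repel each other and refold readily. At ordinary CD concentrations, near neutral pH and in low to moderate salt, their dimer generally melts reversibly and close to two-state. Smooth sigmoids don't prove reversibility, but we have no distorted transition or erratic preps to suggest an exception. Some damage near 80 °C would also matter little to a transition completed well below that.

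Could we be heating too fast? We average about 0.7 °C per minute, and these dimers fold and unfold on a scale of seconds near the transition, so three minutes per step should be ample.

So yes, we can call the H2A1H dimer modestly less thermally stable, with a melting temperature about 3 °C lower in this buffer at this concentration. Taking a rough unfolding enthalpy of 50 to 80 kcal/mol, that is about 0.5 to 0.7 kcal/mol near the midpoint. Cooling a sample from just past the transition and rescanning would document reversibility for the fitted parameters, and we should expect it to support the ranking. We just shouldn't extend the claim to whole nucleosomes.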